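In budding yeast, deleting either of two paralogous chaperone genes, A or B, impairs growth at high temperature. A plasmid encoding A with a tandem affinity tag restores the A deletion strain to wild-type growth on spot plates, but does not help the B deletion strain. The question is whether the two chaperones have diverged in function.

Growth plateaus once chaperone activity suffices. A weakened fusion can therefore complement its own deletion perfectly. Replacing B may demand more activity, which only native A might supply. Hence these plates fit both divergence and tag interference, and separating them requires removing the tag.

Transform both deletions with empty vector, untagged A, tagged A or untagged B. Spot beside wild type and compare expression by immunoblot. If untagged A complements B's deletion, it substitutes at that dose. Infer a B-specific function only if it fails despite adequate expression and self-complementation, while B succeeds.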